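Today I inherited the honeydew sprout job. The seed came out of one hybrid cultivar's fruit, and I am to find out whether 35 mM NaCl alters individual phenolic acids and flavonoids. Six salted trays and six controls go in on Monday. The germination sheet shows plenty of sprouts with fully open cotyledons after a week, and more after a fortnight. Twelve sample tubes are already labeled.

I will need twenty-four tubes. Equal stage doesn't guarantee equal chemistry: that week's gap could outweigh the salt effect and alter the response itself. Salt might also delay more sprouts, shifting a pooled value through proportions alone.

I'll pick at full expansion in two windows, then dry, weigh and extract each separately. For each compound, I'll fit salt, cohort and their interaction, with tray random, then report salt effects within cohorts and each cohort's mass share. The evidence is slim, so I'll check whether my own cohorts really differ.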